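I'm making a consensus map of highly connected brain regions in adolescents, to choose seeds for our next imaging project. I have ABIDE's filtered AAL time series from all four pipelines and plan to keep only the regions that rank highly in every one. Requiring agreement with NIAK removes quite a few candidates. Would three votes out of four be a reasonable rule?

These downloads come from separate processing runs, filed under shared labels that can be wrong. ABIDE's "filtered" NIAK series equal its unfiltered ones, while the other three are band-passed.

Before changing your rule, subtract each pipeline's two variants, since all zeros expose duplicates. Check spectra for attenuation above 0.1 Hz using each site's repetition time. Apply one filter to all verified unfiltered series, compare within-person gaps in arctanh(r) before and after, and vote again. Large disagreements will probably persist, so check region ordering and alignment before testing documented differences individually.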